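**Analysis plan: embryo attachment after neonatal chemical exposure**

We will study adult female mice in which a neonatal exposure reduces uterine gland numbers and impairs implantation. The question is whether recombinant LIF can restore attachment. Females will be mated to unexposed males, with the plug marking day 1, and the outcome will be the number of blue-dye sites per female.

The natural first choice is day 4 LIF alone. However, gland-deficient uteri can approach receptivity a day late, so a negative result would not exclude rescue here. We will therefore compare day 4 LIF, day 5 LIF and vehicle, scoring on day 6 and flushing horns without sites. Good attachment with vehicle will mean LIF is unnecessary for attachment. Otherwise, we will retain day 4 if effective, or select day 5 if it exceeds both other groups. If neither succeeds despite blastocysts being present, we will confirm LIF activity and consider induced diapause.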